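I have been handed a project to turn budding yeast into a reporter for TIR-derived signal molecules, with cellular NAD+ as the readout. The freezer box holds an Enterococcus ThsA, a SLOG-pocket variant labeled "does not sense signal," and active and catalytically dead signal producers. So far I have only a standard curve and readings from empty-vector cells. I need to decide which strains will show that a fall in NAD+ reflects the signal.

An NAD+ reading reflects the enzyme's resting activity as well as its response to signal, and one mutation can change both. The SLOG domain seems to help keep ThsA off, which would explain why pocket mutants of the Bacillus cereus enzyme can kill leaves unprompted. That evidence covers one enzyme in one plant, and Enterococcus pocket mutants lose sensitivity in vitro. Neither fact tells me what mine will do in yeast.

So my first comparison must be variant alone against wild type alone, with a blot to confirm similar amounts. I will add empty vector, a catalytically dead ThsA and a constitutive NADase to mark the range. Lower NAD+ with the variant than with wild type would mean it is autoactive.

Then I will pair both with each producer, expressed weakly enough to leave NAD+ unchanged by itself. If readings approach the detection limit, I will turn ThsA expression down. The variant earns its label only if its resting activity is not raised and the active producer adds nothing. Meanwhile, wild type with the dead producer will be my control for signal dependence.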